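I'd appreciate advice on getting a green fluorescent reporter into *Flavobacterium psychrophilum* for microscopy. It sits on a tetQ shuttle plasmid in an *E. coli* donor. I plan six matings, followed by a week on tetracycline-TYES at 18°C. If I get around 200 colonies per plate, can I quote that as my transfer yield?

First replace the tetQ coding sequence with a gentamicin marker, keeping the expression signals. Tetracycline can give hundreds of false-positive colonies within a week, even when the donor lacks a plasmid, so 200 would prove nothing. That behavior is known in recipient THCO2-90, and I would plan for it in yours.

Spread your matings on TYES containing 10 µg/mL gentamicin, which largely prevents this growth. Add a plasmid-free donor mating at the same density, and expect it to be empty. Verify clones by plasmid extraction, and quote the gentamicin count obtained after about 3–4 days.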